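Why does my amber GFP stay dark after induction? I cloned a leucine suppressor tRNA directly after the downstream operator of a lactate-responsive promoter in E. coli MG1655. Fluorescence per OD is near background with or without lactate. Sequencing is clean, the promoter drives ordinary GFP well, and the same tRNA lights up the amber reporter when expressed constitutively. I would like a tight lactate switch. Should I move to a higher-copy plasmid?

Look at the tRNA's 5′ end first. Your operator is transcribed, and the extra RNA can abolish suppressor activity. RNase P removes natural leaders, but it cannot be relied on here, so more copies may just give more inactive RNA. Rebuild the cassette so that it cuts itself.

1. Keep the operators where repression requires them.
2. Put a hammerhead ribozyme after the transcribed operator. It tolerates upstream RNA.
3. Fuse the mature tRNA so that cleavage occurs immediately before its first nucleotide. This junction matters most, so allow no spacer or restriction scar. Make the ribozyme's 5′ arm complementary to the first several tRNA bases.
4. End with a processable 3′ trailer and a terminator.
5. Measure the old and new constructs with and without lactate. Keep your constitutive control, and add a catalytically dead ribozyme to test whether recovery requires cleavage.

Those controls matter because the fix is not established across promoters and tRNAs. Why host processing falls short is unknown, and a native leader remains untested.

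Once suppression works, expect a weak switch if only the tRNA is regulated. To tighten it, put the target gene under the same regulator and replace some leucine codons with stops. Your strain has release factor 1, so start with one to three ambers, expecting severalfold less leak and about half the signal. Ten should cut leak much further but cost roughly nine tenths of the output. One opal with a matching suppressor can cut leak a few tens of times while keeping about a third. Hosts lacking release factor 1 can keep full output with ten to fifteen ambers, but leak falls only modestly.

Test a series against a stop-free gene, using fluorescence per OD. Leak reduction is uninduced control divided by uninduced variant. Retention is induced variant divided by induced control. Take the fewest stops that meet your leak requirement. If uninduced wells match reporter-free cells, you need a more sensitive assay to see further gains.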